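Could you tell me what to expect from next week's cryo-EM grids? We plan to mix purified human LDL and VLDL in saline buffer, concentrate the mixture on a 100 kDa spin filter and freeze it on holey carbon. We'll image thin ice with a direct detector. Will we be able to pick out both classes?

Yes, you should, although small particles in a concentrate do give me pause. If a mass of other molecules shares the ice, their overlapping images can bury the target. With plasma, this same filter leaves so much protein after washing that VLDL shows but LDL is uncertain, and cleaning up on a 35 nm column depletes the LDL.

Your ingredients are already purified, so there is no bulk albumin, immunoglobulin or fibrinogen for the filter to retain. Expect LDL as distinct particles of about 18–25 nm, alongside filled VLDL spheres of roughly 30–80 nm. Concentrate and freeze as you intended, and pick both classes directly from the images.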